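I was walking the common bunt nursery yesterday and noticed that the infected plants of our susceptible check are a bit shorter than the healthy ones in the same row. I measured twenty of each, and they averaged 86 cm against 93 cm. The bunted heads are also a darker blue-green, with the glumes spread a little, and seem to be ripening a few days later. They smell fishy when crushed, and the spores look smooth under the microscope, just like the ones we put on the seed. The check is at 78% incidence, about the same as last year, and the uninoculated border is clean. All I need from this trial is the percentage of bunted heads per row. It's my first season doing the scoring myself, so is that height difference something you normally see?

Yes, that's normal. Common bunt often shortens the stems a little, and 7 cm, or about 8%, is well within what you'd expect. The blue-green colour, spread glumes, slightly later ripening and fishy smell are all typical too. Dwarf bunt stunts plants far more severely and has spores with a netted surface, whereas your smooth ones fit Tilletia laevis, matching what you applied. With the check at 78% and a clean border, the trial has worked, and you don't need any more height measurements.

For your first season of scoring, this is the routine I'd use:

1. Score from late dough to ripeness, when the bunt balls are dark and powdery and easy to tell from sound grain. The colour difference helps you spot them now, but fades as the crop dries.
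2. Count every head in the row, or a fixed stretch holding at least 100. Work from the base of the plants, because bunted heads often sit lower and you'll undercount if you only take the top of the canopy.
3. Squeeze or snip through any doubtful heads, and count a head as bunted if it has even one bunt ball. Partly infected heads can look healthy, so take most care in rows that seem clean.
4. Record both the bunted and total counts, then calculate the percentage later, so you can see which figures rest on thin rows.

Start with a susceptible check row to get your eye in, and if last year's scorer is around, count a couple of rows together so the seasons are comparable.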